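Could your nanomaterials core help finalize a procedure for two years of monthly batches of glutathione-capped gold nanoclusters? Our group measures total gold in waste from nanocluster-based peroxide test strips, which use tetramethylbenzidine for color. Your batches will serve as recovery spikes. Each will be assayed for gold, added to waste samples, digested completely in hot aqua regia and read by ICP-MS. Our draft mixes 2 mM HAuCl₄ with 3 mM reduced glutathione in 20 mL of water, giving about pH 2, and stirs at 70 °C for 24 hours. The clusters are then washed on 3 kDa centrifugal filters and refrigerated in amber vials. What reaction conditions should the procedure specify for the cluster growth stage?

Start with what the clusters have to do, because that tells us how tightly their growth needs controlling. A recovery spike must deliver a known amount of gold in a form reasonably like that in the waste. Your 1.5 glutathione molecules per gold atom, heated at 70 °C for a day, are a conventional way to make such material. Glutathione both reduces and caps the gold, and the acidity comes naturally from the reagents.

Over two years, small differences in pH, heating or glutathione age could shift cluster size and brightness. They could also change how quickly the clusters turn tetramethylbenzidine blue, which would matter if you were making strips. Here, though, complete digestion in aqua regia erases those differences, and the ICP-MS sees the same dissolved gold whatever the starting structure.

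Yield might vary too, and some small gold complexes will pass through the 3 kDa filter. That would bias a spike calculated from the recipe, but you assay each batch, so the loss is already accounted for. Nor is supply a concern. Twenty milliliters at 2 mM contains about 7.9 mg of gold, and even a modest fraction of that provides thousands of microgram spikes.

Finally, consider storage and the ligand itself. Slow rearrangement of dispersed clusters does not change the gold concentration, and monthly batches kept cold and dark have little time to deteriorate. Sulfur binds gold strongly, but hot aqua regia oxidizes this small amount of glutathione while chloride holds the gold in solution. Neither gives a reason to alter growth.

Specify the conditions you drafted: 2 mM HAuCl₄ and 3 mM reduced glutathione in 20 mL of water, at the unadjusted pH of about 2, stirred at 70 °C for 24 hours. I am confident these will serve for your recovery spikes.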